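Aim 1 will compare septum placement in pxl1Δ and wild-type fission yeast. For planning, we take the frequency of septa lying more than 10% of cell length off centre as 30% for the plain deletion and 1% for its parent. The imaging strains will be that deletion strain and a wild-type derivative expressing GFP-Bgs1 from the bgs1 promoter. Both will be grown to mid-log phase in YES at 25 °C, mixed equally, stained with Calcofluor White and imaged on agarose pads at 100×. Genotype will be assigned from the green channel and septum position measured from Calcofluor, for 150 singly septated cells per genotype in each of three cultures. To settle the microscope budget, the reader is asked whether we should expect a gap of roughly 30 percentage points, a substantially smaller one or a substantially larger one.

The first thing I would check is whether the tag changes the phenotype. Bgs1 makes the primary septum and cooperates with Pxl1 to keep the ring in place, so a slightly impaired GFP-Bgs1 could worsen septum placement in a pxl1Δ background. But your deletion strain is the plain one, and only the wild type carries the tag. That interaction cannot arise, and the 30% planning figure still applies.

Could the tag disturb the control instead? It is expressed from its own promoter in cells with intact Pxl1, and nothing stated suggests a defect. Even an assumed rise from 1% to 5% would leave a gap of 25 points.

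Next comes genotype assignment, since a dim wild-type cell could be scored as a mutant and dilute the difference. However, Bgs1 concentrates at the division site, so septated cells are favourable ones to classify, and Calcofluor is readily separated from GFP with standard filters. Septum position is measured with the same stain on the same pad for both strains, and mixing just before imaging gives them little chance to influence each other.

Restricting the count to singly septated cells could exclude some severely affected mutants, but those with one septum are the natural population for this measurement, and I see no basis for predicting a large shift. Unequal septation indices will affect how many fields you need, while your fixed count per genotype protects the comparison. With 450 cells per genotype, the binomial standard error of the gap is about 2 points, with some additional variation between cultures.

I would budget, with fairly high confidence, for a gap of roughly 30 percentage points, 29 on your planning figures, and keep the design as it stands.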